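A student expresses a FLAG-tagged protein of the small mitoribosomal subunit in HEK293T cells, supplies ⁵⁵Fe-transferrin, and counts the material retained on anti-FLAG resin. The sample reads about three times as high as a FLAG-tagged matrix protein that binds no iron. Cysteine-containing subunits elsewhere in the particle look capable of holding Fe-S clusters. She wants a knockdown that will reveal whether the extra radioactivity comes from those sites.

Knock down the subunits that ligate the clusters, covering every site, in preference to a core assembly factor such as ISCU2. The reason follows from what the resin collects.

Write the counts per milligram of input as C = S + B, where S is specifically bound iron and B is background. If untreated background is b, a threefold signal means S = 2b and C = 3b.

ISCU2 depletion lowers S, but also makes cells import iron and amass it in mitochondria, probably as aggregates that accompany the resin. Suppose background becomes kb. Even with every cluster lost, C = kb. At k = 3 nothing seems to change, and above that the counts rise. Subtracting a knockdown-matched control assumes both resins collect equal contamination, which has not been validated.

Removing the ligating subunits should lower S while leaving k near 1, so C approaches b. Verify that lysate ⁵⁵Fe per milligram is similar across conditions, and blot for bait and partners, since disrupted assembly also lowers S.

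Findings differ among laboratories, so k may be small in your preparation. Estimate it by counting control resin with and without ISCU2 depletion, alongside lysate iron.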